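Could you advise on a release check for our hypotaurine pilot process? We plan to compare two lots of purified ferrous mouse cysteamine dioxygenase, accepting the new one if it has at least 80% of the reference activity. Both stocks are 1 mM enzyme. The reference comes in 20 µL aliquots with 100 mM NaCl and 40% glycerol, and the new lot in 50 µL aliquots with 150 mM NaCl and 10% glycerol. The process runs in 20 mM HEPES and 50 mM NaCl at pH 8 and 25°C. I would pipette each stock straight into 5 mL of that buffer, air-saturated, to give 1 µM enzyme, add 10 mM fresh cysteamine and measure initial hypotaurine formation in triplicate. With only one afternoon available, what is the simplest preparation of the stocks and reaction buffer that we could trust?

The first concern is whether the different storage solutions could masquerade as an activity difference. Going from 1 mM to 1 µM is a thousandfold dilution, or 5 µL into 5 mL. Glycerol therefore ends up at 40%/1,000 = 0.04% or 10%/1,000 = 0.01%, and the salt difference is (150 − 100)/1,000 = 0.05 mM against a 50 mM background. Neither should matter at an 80% threshold. Desalting would instead risk losing protein and losing or oxidizing its iron.

Triplicates need 3 × 5 = 15 µL, which either aliquot covers. The reference is more viscous, but ordinary slow pipetting handles 40% glycerol. The lots might differ in ferrous iron content, but that is part of what you are testing, and adding iron or ascorbate could conceal a poor lot.

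The reaction itself changes the conditions more than the stocks do. Air-saturated buffer holds only about 0.25 mM oxygen, and each hypotaurine consumes one O₂, with thiol autoxidation competing for it. Subsaturating oxygen is fair to both lots at the start, but the faster lot depletes it sooner, so a late measurement could flatter a weak one. Any inhibition by excess cysteamine should affect both alike.

Cysteamine also ionizes near pH 8, so 10 mM can shift 20 mM HEPES, downward with the hydrochloride or upward with the free base. Both lots would see the same shift, but you would no longer be testing at process pH.

I would use your direct dilution, with no buffer exchange, glycerol matching or supplements. Thaw the stocks on ice, mix gently, and assay them alternately in one batch of air-saturated process buffer at 25°C. My two precautions are to adjust the fresh cysteamine to pH 8 just before use and to take rates from the linear stretch before about a tenth of the oxygen is consumed, roughly 0.1 × 250 = 25 µM product. I am confident that the formulation differences will be smaller than your replicate scatter.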